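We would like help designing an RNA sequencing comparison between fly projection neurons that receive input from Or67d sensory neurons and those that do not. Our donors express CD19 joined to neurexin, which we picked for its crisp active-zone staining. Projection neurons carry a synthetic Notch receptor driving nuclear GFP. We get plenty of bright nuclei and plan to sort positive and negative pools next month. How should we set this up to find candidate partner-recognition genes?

What catches my eye is that your positive pool is defined by a neurexin fusion chosen on staining alone. Such ligands can label projection neurons from unrelated glomeruli despite strong active-zone enrichment, probably through ligand on axon shafts. Nuclear GFP hides the dendrites that would expose this. You could end up sequencing bystanders, and more replicates would not remove that bias. Work through the following before sorting.

1. Add neuronal synaptobrevin and syndecan ligands. Attach CD19's extracellular domain beyond the former's transmembrane segment and at the latter's amino terminus. Pair them with a receptor containing the neuroligin intracellular domain.

2. Keep Or67d neurons as donors, express the receptor only in projection neurons covering many glomeruli, and image a membrane-bound reporter in intact brains.

3. Count positive uniglomerular cells whose dendrites lie outside DA1, the donor glomerulus. A ligand is unusable if this exceeds the count without its driver. This step matters most. Record multiglomerular cells separately, since they may be real partners.

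4. Compare your DA1 count with the known number of DA1 projection neurons covered by your receptor driver. Stain for tagged receptor if it falls short, because missed partners will land in your negative pool.

5. Try one and two ligand copies. The higher dose may recover more partners, but it must pass step 3 again.

6. Compare passing ligands by the fraction of hemispheres showing each partner, and choose the more consistent. Syndecan can build up in cell bodies and give fewer targets in some circuits.

7. Sort independent batches using that ligand and dose, then compare expression between pools. Treat unfamiliar partner types as unconfirmed until electron microscopy or paired recordings support them.

Experience in other labs is mixed, and my recommendation rests on a few glomeruli, so let your own mismatch counts decide.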